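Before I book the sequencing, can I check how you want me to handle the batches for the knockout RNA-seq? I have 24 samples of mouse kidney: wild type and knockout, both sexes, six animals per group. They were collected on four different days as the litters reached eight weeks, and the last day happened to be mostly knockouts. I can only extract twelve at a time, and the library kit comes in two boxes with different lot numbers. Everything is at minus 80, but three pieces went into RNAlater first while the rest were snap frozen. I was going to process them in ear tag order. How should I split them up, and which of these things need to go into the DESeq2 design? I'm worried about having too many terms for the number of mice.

Make two batches of twelve, each with three mice from every genotype and sex combination, rather than going by ear tag, which tends to follow litter and collection day. Within that, spread each collection day across both batches, especially the last day's wild types, and split the RNAlater samples two and one. Randomise the order within each batch.

Keep the same batches for library prep, with one kit lot each, so that extraction and lot collapse into a single term. Then pool all 24 libraries and sequence them together, running the whole pool on every lane. Around 25 to 30 million reads each is plenty.

I'd use ~ batch + day + sex + genotype, with all four as factors. That is seven coefficients, leaving 17 residual degrees of freedom, so you have enough mice. Day belongs there because it is partly confounded with genotype, and it absorbs some litter variation as well. It costs a little power, but works as long as both genotypes share several of the days. Tabulate that now, and as a later check, see whether the main fold changes hold without day four. Add a sex by genotype interaction only if you want to ask whether the knockout affects the sexes differently, bearing in mind that this test has less power.

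Record preservation, but leave it out at first. If the three RNAlater samples separate on the PCA, add it as a term, which you can afford. If all three share a genotype or make up a whole collection day, rerun without them instead and see whether the conclusions change.

At the bench, get the frozen pieces into lysis buffer and homogenised before they thaw, and aim for RINs above 7. Use the same kidney region wherever you can, because differing amounts of cortex and medulla can outweigh any of these batch effects. Before fitting, check Xist, Ddx3y and reads over the deleted region to catch sample swaps.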